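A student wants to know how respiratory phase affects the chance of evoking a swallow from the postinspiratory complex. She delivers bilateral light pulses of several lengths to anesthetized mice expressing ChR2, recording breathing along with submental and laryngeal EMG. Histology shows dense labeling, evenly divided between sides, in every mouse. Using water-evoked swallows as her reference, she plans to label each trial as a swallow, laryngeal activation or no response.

A swallow is a patterned sequence in which submental activity peaks before laryngeal activity, and once triggered it runs its course regardless of pulse length.

**1. When might bursts on both channels mean something else?**

Sparse, uneven ChR2 expression may recruit both muscle groups without coordinating them. The laryngeal peak then leads, and the activity stays inside the pulse and grows with it. Although the evidence is limited, such events warrant a separate category because they would inflate the swallow count.

**2. Do these mice give her reason to expect that?**

They do not. Labeling is dense and balanced in all of them, and the light reaches both sides. Her three labels are appropriate, and her routine comparison with water swallows is enough.

**3. How should she answer her question?**

She should score as planned, allowing light-evoked swallows to be smaller and shorter than those evoked by water. For each mouse, she then bins trials by respiratory phase and divides swallows by pulses delivered in each bin. She can expect the highest probabilities during inspiration and early postinspiration.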